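Spore purity and wet-heat kill times

In dense aqueous suspensions heated to about 90 °C, crude plate-grown Bacillus subtilis and B. cereus spores die more slowly than purified spores from the same harvest. Borrowing a kill time from purified spores can therefore leave a crude challenge undertreated, and unequal cleanup can look like a difference between strains. Resistance falls with purification even though core water, calcium dipicolinate and germination rates do not detectably change. A kill curve describes the preparation measured, and matching a few correlates of resistance does not prove equal resistance.

The cause is unknown. Debris or soluble protein may protect crude spores. Alternatively, handling may change the spores themselves, with prolonged purification sensitizing them or preheating of crude stocks raising their apparent resistance. Microscopy and supernatant absorbance at 280 nm distinguish crude from purified stocks, but neither is an established predictor of kill time.

The effect holds at 90–93 °C and about 10^8 spores/mL, and is weaker in liquid-grown spores. Its size and direction shouldn't be assumed in steam at 121 °C, or in other surroundings such as dilute suspensions or foods. No correction factor is established. With any similar spore preparation, record the cleanup and whether growth was on plates or in liquid, and keep both constant. Check first only when a hold time or conclusion depends on treating different purities as equivalent.

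To check, split two independent harvests into your crudest and cleanest working preparations. Match preheating, storage time and viable counts. Run paired survival curves at your own temperature, in your own liquid, down to the reduction you need. Curves can bend, so read the times directly instead of extrapolating from a D-value, the time for a tenfold kill.

Allow several days, plus about a week if you need full purification. If the times agree well within your safety margin, use one curve for that range of purity. If they differ by more than replicate variation, the first thing to try is standardizing cleanup and setting the hold from the slowest-dying relevant preparation, then verifying it in the actual process. If the harvests disagree, use the slower curve while you test more.

A commercial indicator's certified D-value remains appropriate when that lot is used as supplied under the certified conditions. Washed spores can also suffice for measuring germination by dipicolinate release, with L-valine for B. subtilis, L-alanine for B. cereus, or dodecylamine for either. Reuse your own kill curve for the same stable stock at the same density and temperature in the same liquid. If cleanup has changed and the kill time matters, run the paired curves before reusing it.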